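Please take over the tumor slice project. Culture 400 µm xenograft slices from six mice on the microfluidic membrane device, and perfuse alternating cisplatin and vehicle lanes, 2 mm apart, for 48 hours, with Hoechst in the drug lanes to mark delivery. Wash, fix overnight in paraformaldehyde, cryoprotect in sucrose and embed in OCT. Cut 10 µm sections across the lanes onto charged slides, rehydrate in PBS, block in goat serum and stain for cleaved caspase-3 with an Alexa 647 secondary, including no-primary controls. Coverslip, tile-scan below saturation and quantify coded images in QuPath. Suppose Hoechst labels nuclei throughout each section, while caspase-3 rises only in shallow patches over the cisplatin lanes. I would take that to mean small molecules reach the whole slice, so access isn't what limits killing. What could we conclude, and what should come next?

Caspase-3 patches aligned with the cisplatin lanes suggest that active drug arrived and the lanes stayed separate. Cutting damage or poor oxygenation should affect vehicle lanes too, and the no-primary controls address background, so neither is a persuasive explanation for that pattern.

The Hoechst result is harder to accept. Dye went only into the drug lanes, and the sections cross both kinds of lane, so a faithful delivery marker should form stripes. Hoechst binds DNA as it advances through living tissue, which usually produces steep gradients. Labeling everywhere, including over vehicle lanes millimeters away, suggests that it no longer records delivery. Imaging below saturation excludes detector clipping, while a substantial leak should have spread the apoptosis too.

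Some spread over 48 hours is possible, but processing offers a likelier route. Hoechst binds noncovalently, and paraformaldehyde does not anchor it. It can redistribute during the long soaks, and especially when thawed sections with disrupted membranes sit in PBS, block and antibody solutions. Cleaved caspase-3 stays fixed in place, so you could get exactly this mismatch after shallow delivery of both compounds. Even true Hoechst penetration would not establish cisplatin exposure, because their uptake and binding differ.

I would conclude only that cisplatin induces apoptosis near its supply, leaving limited access and lower sensitivity of deeper cells both open. I am confident that dismissing access risks misleading us, and moderately sure that the dye moved during processing. I would add two checks. First, I would snap-freeze a slice straight after perfusion, image its sections dry, and reimage them after the aqueous staining steps to see whether stripes disappear. Second, I would stain sections adjacent to the caspase-3 ones for cisplatin-DNA adducts, which are covalent and stay put, using vehicle lanes as the reference. Adducts confined to the shallow patches would favor limited access, whereas comparable adduct levels in deeper cells without caspase-3 would point to a weaker or slower death response.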